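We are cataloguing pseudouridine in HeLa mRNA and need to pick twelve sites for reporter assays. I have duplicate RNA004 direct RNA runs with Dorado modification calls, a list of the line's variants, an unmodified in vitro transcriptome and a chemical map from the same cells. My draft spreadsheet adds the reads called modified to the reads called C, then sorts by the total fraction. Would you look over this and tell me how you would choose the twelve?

Take the C reads out of that sum, as they may represent variants or mismapping. Do not use them as confirmation either. RNA004 largely removes the old miscall, and a completely modified uridine can show almost none.

Rebuild the sheet without variant positions, requiring at least 20 reference-matching reads classified as modified or canonical. Divide the modified count by that total. Then subtract the false-positive rate for the site's centred 9-mer in your unmodified transcriptome, processed with identical settings. Sort the sites that reach 20% by this corrected figure.

Choose your twelve from the highest scorers that your chemical map also supports, since only independent evidence earns high confidence. Matching duplicates do not supply it, although unmapped sites may still be real. Pass over poorly covered sites, low-complexity regions and positions within five bases of another suspected modification. Save C-rich sites with weak Dorado calls for separate investigation.

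Experience elsewhere is mixed, and some contexts may still miscall strongly. Before cloning, check your choices using synthetic RNA pairs with and without pseudouridine.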